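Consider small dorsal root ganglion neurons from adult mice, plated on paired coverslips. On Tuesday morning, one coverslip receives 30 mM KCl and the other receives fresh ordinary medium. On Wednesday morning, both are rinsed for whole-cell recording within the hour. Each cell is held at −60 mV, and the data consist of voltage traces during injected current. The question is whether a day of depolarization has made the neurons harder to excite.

Include a slowly rising current in every recording. The reason follows from how a spike begins.

Write sodium current as I = g × m³ × h × (V − E), where g is maximal conductance, m is activation, h is the fraction not inactivated, and E is the reversal potential. Firing requires inward current to overcome outward current.

During an abrupt step, m rises before h falls much, so even a reduced g may suffice. During a ramp, h has time to fall, and the same reduction can prevent firing. Later spikes in a train face a similar shortage. This explanation is an inference, testable by comparing sodium currents under voltage steps and ramps.

Three instructions follow. First, deliver ramps of fixed 1 s duration, raising the peak in 10 pA increments until firing is reliable or you reach 1 nA. Second, count failures and censor their thresholds at 1 nA, provided steps still evoke spikes, since exclusion removes the least excitable cells. Third, find rheobase with 1 s steps and count spikes at one, two, three and four times it.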